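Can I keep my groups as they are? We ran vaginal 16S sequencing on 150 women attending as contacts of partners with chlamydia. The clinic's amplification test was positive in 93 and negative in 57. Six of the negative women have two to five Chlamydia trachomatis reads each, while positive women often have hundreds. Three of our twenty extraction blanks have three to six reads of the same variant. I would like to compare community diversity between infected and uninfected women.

Best answer: Yes, keep the clinic's labels and treat those few reads as background.

There is a similar situation in which that would be bad advice. When most of a cohort is infected, even a good diagnostic leaves an appreciable share of infections among its negatives, because a swab can fail to collect the organism. Reads that stand clear of the controls may then mostly be missed infections. You would confirm them by qPCR on separate specimens and reclassify the confirmed women.

Your blanks are what decide this case. They contain no patient specimen, yet they show the same variant at the same counts, and about as often as your negative women do. Laboratory background is enough to explain the signal, so nothing singles out those six as infected.

Apply your usual blank-based filtering, report the counts in the blanks, and look at the plate map and index assignments for the source. Leave every positive diagnosis in place, even where the library has no chlamydial reads. Then run the diversity comparison with 93 infected women and 57 controls.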